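# Checking whether a kinase's substrate depends on its GST tag

## A fusion can label an extra substrate

A purified kinase fused to glutathione S-transferase (GST) can behave normally on its established substrate while giving a signal on another that disappears when the tag is removed. In radiolabelled ATP assays, human GST-VRK1 made in *E. coli* phosphorylates its established substrate, BAF, and, more weakly, free histone H3. Once GST is removed, H3 labelling becomes undetectable, while BAF labelling is unchanged. His-tagged and FLAG-tagged VRK1 likewise label BAF but not detectably H3.

A working positive control therefore shows that the enzyme is active, but not that activity on a candidate substrate belongs to the kinase itself. Repeating the experiment or matching other GST-based results cannot settle this, because the same fusion design can carry the same artefact.

The cause is unknown. GST might alter the kinase's conformation or substrate affinity, or bring along a contaminant that enables phosphorylation. Even losing the signal with a kinase-dead fusion would only implicate the active site, without showing that the tag is dispensable.

## Compare both substrates with and without GST

Cleave GST or swap it for a small tag, then assay that enzyme beside the fusion on both the candidate and established substrates, at equal molar concentrations and below signal saturation. Selective loss of the candidate signal means that it depends on the GST preparation.

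For VRK1 with a PreScission protease site, cleavage for 22 hours at 4 °C works, followed by glutathione resin to remove free GST and the GST-tagged protease.

## How far the tag effect reaches

The effect does not appear in every set-up. On a short H3 peptide with antibody detection, GST-tagged and FLAG-tagged VRK1 have similar weak activity, so an undetectable signal in one format does not mean zero activity. Whether other kinases or tags mislead in this way isn't established, so they cannot be assumed safe.

For VRK1 radiolabelling assays on free H3, use cleaved, His-tagged or FLAG-tagged enzyme from the start, and expect no detectable H3 labelling. A GST fusion is fine where GST-free enzyme already shows the same activity under comparable conditions, as with BAF. For any new substrate, attribute the signal to the GST-fusion preparation by default, and cleave or swap the tag before crediting the kinase itself.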